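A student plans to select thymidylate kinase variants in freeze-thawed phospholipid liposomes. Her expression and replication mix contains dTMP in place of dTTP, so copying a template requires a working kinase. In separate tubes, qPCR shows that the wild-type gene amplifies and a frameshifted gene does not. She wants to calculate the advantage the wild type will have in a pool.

Each qPCR cycle multiplies DNA by a factor E, so amplification during incubation is A = E^(Ct_start − Ct_end). The advantage is A_active/A_inactive.

Each A depends on the nucleotide available, which is what a liposome makes, minus what escapes, plus what arrives. In her frameshift tube, nothing can arrive because nothing is made. In a pool, nucleotides can escape from producers despite their charge and feed inactive neighbors. The denominator rises, even at one template per liposome, so separate tubes overstate the advantage.

It follows that she should slow the escape. Cholesterol tightens lipid packing, so she should start with DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol%.

It also follows that the denominator must be measured beside producers. She should encapsulate the genes separately, then incubate them alone and mixed 1:1 after the final thaw, with DNase outside. Template-specific qPCR of the mixture gives the advantage, and extra frameshift amplification there reveals cross-feeding.

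Leakage is inferred from limited evidence, and cholesterol helps only partly. She should therefore run replicates with and without it, keeping the membrane that enriches best while yielding enough active DNA.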